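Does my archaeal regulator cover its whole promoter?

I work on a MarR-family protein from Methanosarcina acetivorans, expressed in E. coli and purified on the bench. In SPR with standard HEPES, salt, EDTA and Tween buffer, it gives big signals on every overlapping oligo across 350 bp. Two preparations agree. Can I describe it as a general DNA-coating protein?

Calling it a coating protein now could mislabel a site-specific repressor, since both preparations may have oxidized. Check your sequence. Just one cysteine per subunit can connect dimers, and SPR would read the added mass as abundant binding. If you find one, reduce your sample beforehand and redo the identical experiment with fresh 1 mM DTT throughout. Do this ahead of any salt, competitor or dilution series. Signals retreating to a few oligos would implicate oxidation. The mechanism isn't firmly established, so use mass photometry to see whether DTT removes larger species.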